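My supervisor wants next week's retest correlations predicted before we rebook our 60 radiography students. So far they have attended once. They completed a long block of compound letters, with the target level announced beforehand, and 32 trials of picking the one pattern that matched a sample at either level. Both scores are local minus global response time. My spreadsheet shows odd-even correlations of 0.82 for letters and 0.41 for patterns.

Odd and even trials share whatever state a student arrived in, so their agreement cannot tell me what lasts. Bias under an announced level shifts considerably between days, while undirected matching seems steadier. I will therefore predict the reverse of my spreadsheet's order: 0.3-0.4 for letters and 0.6-0.7 for patterns. Correcting 0.41 with 2h/(1+h) gives 0.58, but so few trials and students leave that too uncertain to cap my forecast. The pattern prediction rests on little evidence, so I will test it at the return visit, bootstrapping students for intervals.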